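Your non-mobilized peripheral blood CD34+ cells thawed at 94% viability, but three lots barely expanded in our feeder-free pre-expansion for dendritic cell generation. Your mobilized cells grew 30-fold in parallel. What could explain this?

The likeliest explanation is the cell source. Steady-state blood CD34+ cells are largely quiescent and differ in progenitor composition from mobilized cells, so they can fail to expand in cytokines alone. Three lots behaving alike argues against one bad donor, and your 30-fold control shows that the medium and cytokines work. The 94% viability only tells you that membranes were intact at thaw.

I'd skip pre-expansion and plate directly on human bone marrow mesenchymal stromal cells (MSCs) with OP9-hDLL1. OP9-only stroma can support these progenitors poorly, whereas MSCs seem to help growth while DLL1 supplies Notch for cDC1 differentiation. This doesn't hold in every lab, so test it beside OP9 feeders first.

Plate 2,250 MSCs (irradiated at 16 Gy) and 750 OP9-hDLL1 (30 Gy) per round-bottom 96-well, then add 1,000 progenitors the next day. Use IMDM with 10% FCS, 50 µM β-mercaptoethanol, FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). Change half weekly and harvest on days 14 to 21.

I'd also consider these causes:

- You may be seeding too few progenitors. CD34+ cells are very rare in unmobilized blood, so purity can be lower and vials are small. Check each lot's certificate, confirm by flow, and seed feeder-free cultures at around 100,000 viable CD34+ cells per mL in round-bottom 96-well plates.
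- They may be dying after the thaw. Check annexin V and absolute counts at 24 hours. If losses are heavy, dilute slowly at thawing, minimise washes and put them straight into cytokines.
- If you must stay feeder-free, more time and stimulation may help. Try serum-free medium with FLT3L and SCF at 100 ng/mL, TPO at 50 ng/mL and IL-3 at 20 ng/mL for 10 to 14 days. SR1 at about 1 µM helps retain CD34+ cells, though it may not increase total counts.

To separate these, compare your current mix with the richer one and the coculture, alongside mobilized cells, and count on days 1, 4, 7 and 10. An early drop points to thaw injury, while live cells retaining a division dye point to quiescence. A methylcellulose assay will show whether there are simply fewer functional progenitors.

Differentiate some cells even if expansion is modest, since fold expansion doesn't necessarily predict DC output. If you mainly need numbers, use mobilized or cord blood cells. Low purity or poor recovery warrants a replacement request to technical support, with your lot numbers and the parallel control data.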